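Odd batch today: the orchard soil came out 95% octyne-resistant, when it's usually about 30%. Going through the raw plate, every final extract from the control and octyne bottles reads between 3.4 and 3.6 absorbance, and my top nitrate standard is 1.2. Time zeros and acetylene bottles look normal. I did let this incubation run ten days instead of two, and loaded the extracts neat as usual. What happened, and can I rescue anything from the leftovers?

Your nitrate assay saturated. Ten days produced far more nitrate than usual, and at 3.4 to 3.6 absorbance both treatments hit the ceiling, so their ratio comes out near 100% whatever they really contain. Discard the 95%.

The leftover extracts should be fine if they were frozen or refrigerated for only a few days. Try one control and one octyne extract at 1:5, 1:20 and 1:50 in your extractant, then rerun the set at whichever dilution lands mid-curve, with standards in the same matrix. Two dilutions agreeing within about 10% after correction confirms the fix. Dilute the original extracts, because the reagent may have been exhausted in the developed wells. If only soil remains, re-extract it, provided it was frozen at the end of the run.

Subtract the time zeros, correct for acetylene and recalculate. Measure ammonium too, since controls that ran out would have let the octyne bottles catch up.

Even then, report it as a ten-day result. Growth and octyne loss can both shift the share over that time, so you'll need a fresh two-day incubation for a direct comparison with your usual 30%.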